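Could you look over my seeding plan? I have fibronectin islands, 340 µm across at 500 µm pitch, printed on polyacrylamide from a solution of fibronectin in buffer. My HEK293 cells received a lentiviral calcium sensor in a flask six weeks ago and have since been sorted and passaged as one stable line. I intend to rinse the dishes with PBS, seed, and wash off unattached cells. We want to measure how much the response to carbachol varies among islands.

Your plan is fine, including both washes. Rinsing becomes a concern when different lentiviral vectors have been dried onto neighbouring islands, because it may shift vector, or cells carrying it, to positions meant for another construct. Your print contains only fibronectin, and your cells already carry the same integrated sensor. A cell that moves during seeding brings the correct construct wherever it lands.

Rinse the dishes with PBS to remove unbound protein, then add a well-dispersed suspension in complete medium. Let the cells attach, checking under the microscope that they have begun to spread. Wash away the remainder with warm medium, pipetting against the wall because HEK293 cells lift easily. Return the dishes to the incubator, and image once the islands are covered but before the cells pile up.

Record a baseline, add carbachol, and subtract background. For an intensity sensor, calculate (F − F₀)/F₀ for each island, where F₀ is its mean baseline fluorescence. Summarise the spread of peak responses within each dish, and repeat on separately seeded dishes.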